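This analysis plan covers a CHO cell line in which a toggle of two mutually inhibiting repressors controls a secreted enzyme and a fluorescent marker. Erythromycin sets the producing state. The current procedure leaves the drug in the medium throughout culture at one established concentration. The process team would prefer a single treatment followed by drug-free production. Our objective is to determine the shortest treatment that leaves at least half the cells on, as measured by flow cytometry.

Each cell scored as on has had one repressor inhibited strongly enough, for long enough, that the opposing state took over. The measured fraction therefore reflects both concentration and duration. A concentration chosen for continuous treatment may be far too low for a short one, and varying time alone could overestimate the minimum severalfold. Support for this comes from limited bacterial work, so we will measure the effect in this line directly.

1. We will cross 1, 2.5, 5 and 10 times the established concentration with 15, 30 and 60 minutes and a duration known to work. Because mammalian circuits can be slow, we will include intermediate durations. Conditions that impair growth or viability will be ineligible.

2. Cultures will be washed twice and grown without drug for several doublings. A line lacking the feedback repressor will be treated in parallel. If it remains on, that condition will not count as memory, since retained drug or marker could explain the signal.

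3. The outcome will be the fraction of single cells above a threshold set from untreated cells. Continuously treated cells will not define the threshold, because pulsed cells can be considerably dimmer.

4. For each concentration, we will select the shortest duration that leaves at least half the cells on. We will extend the concentration range until it brings no further benefit or becomes toxic, then sample more finely around the boundary. Failure at a modest increase will not end the search. If the fraction plateaus below half, we will report that the target was not met.

5. Selected conditions will be followed through a full production run on the intended feeding schedule to check persistence.

Every minimum will be reported with its concentration, switched fraction and time since washout. The recommendation will use only concentrations that the production process can actually deliver.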